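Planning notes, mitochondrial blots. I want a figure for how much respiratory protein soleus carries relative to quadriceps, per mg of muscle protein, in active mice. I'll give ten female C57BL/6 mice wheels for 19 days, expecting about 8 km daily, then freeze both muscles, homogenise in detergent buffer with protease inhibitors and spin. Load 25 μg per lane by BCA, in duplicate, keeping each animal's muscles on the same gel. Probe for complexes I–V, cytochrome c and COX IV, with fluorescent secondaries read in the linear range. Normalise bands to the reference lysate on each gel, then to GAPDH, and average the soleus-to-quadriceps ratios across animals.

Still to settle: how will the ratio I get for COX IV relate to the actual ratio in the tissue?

I need to work out what cancels when I divide soleus by quadriceps. The reference lysate does, since both muscles share a gel. GAPDH cancels only if both contain the same amount per mg of protein, and they don't. It is a glycolytic enzyme, and the largely fast quadriceps carries considerably more than the oxidative soleus. My result would be the true COX IV ratio multiplied by the quadriceps-to-soleus GAPDH ratio.

Could running close that gap? I'd need GAPDH to agree within perhaps 10 to 20% to ignore it, whereas my rough expectation is a twofold to fourfold difference. Nineteen days on wheels may raise mitochondrial content, but it won't give quadriceps the glycolytic profile of soleus. Every mouse carries the bias in the same direction, so pairing and averaging preserve it.

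My COX IV ratio will therefore overstate the actual ratio, probably by roughly twofold or more. A true 1.5 would read as 4.5 if GAPDH differed threefold, and the other respiratory proteins would be inflated equally. Since I want abundance per mg of protein, I'll keep the BCA loading and normalise to a total-protein stain of each lane in place of GAPDH.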